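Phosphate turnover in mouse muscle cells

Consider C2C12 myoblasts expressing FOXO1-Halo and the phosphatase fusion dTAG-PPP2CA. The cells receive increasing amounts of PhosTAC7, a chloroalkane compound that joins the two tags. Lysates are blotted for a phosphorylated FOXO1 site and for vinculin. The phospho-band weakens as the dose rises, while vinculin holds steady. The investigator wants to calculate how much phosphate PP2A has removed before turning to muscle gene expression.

That calculation requires a total FOXO1 blot. Chloroalkane bridges can deplete a Halo-tagged protein dose-dependently without detectably dephosphorylating it, and normalising to vinculin counts the missing protein as missing phosphate. The mechanism is unsettled and some substrates respond properly, so each target must be checked.

Calculate two quantities at every dose:

Abundance = entire FOXO1 smear / vinculin

Site phosphorylation = phospho-FOXO1 / total FOXO1

Do this in cells with matched levels of active phosphatase, its inactive H118Q mutant, or dTAG alone. Include lambda phosphatase-treated lysate to locate the dephosphorylated form. A lower phosphorylation ratio or faster migration counts only if it needs both compound and active enzyme. Fading in all three lines indicates depletion by the compound.

When depletion is the only effect, replace the tag system before rejecting the enzyme. PPP2CA can rapidly dephosphorylate TFEB through the non-covalent bromoTAG-dTAG bridge BDPIC even though Halo bridges merely make that target fade. For FOXO1-bromoTAG, 100 nM BDPIC for two hours is a reasonable starting point, subject to the same controls. Gene expression needs its own assay afterwards.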